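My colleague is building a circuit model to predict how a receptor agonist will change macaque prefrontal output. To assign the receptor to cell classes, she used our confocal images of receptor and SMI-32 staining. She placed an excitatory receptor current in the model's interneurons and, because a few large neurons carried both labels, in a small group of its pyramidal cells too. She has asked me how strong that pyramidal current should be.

Establish what the double-labeled neurons are before giving pyramidal cells any current. In the existing stacks, connect their dendrites to their somata and distinguish pyramidal cells, with a dominant apical trunk pointing toward the pia, from cells with several comparable radiating branches. Then stain spare prefrontal sections for neurogranin and the receptor under the original conditions, making sure the large cells still show up.

Her assignment assumes that SMI-32 guarantees pyramidal identity. It also labels some large multipolar neurons that are probably interneurons, and these could make up her entire subset. The model would then excite output cells directly where the drug may actually recruit inhibition, which could reverse its prediction. Calling the group "putative" would leave that wiring unchanged.

She should keep the pyramidal current if both shape and neurogranin support it. If the cells are multipolar and neurogranin overlap is absent, these images provide no basis for it. Until the checks agree, she should run the model with and without that current and present the assignment as unresolved.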